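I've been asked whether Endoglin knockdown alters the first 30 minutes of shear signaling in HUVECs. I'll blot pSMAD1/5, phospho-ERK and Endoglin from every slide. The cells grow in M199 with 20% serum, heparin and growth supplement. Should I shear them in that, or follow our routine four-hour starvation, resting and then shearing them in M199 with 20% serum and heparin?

Uneven knockdown would be most people's concern, but I'll see Endoglin levels in every lysate.

I pause instead at withdrawing something before testing whether a helper is needed. If what I withdraw is what the helper captures, I can manufacture a dependence. Shortage of BMP9 probably explains why Endoglin knockdown blunts early pSMAD1/5 in 0.2% serum, though it does nothing detectable in 20%, and even raises the signal there by 24 hours.

That requires the serum to fall, however, and ours never does. Our starvation removes only the supplement, leaving an estimated 100–3,000 pg/mL BMP9 either way. Dropping those growth factors should also lower the ERK background, which I want.

I'll follow the routine, treat static controls identically and lyse at 30 minutes, reporting the result as the acute response in 20% serum.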